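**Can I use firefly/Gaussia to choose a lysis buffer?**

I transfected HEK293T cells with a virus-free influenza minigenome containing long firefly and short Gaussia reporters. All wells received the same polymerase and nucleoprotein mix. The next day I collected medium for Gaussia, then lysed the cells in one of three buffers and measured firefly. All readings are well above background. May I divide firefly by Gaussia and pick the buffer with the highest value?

**Best answer:** Dividing one reporter by the other is standard, and its weakness is that a treatment can improve the ratio while reducing light. That matters when you change support plasmids, particularly by raising polymerase without nucleoprotein.

Your plasmid doses were identical, and you collected Gaussia before adding any buffer. The buffers therefore could not alter competition or your denominator.

Go ahead as planned. Subtract the appropriate blanks, divide firefly by Gaussia for each well, and compare replicate averages. A consistently higher ratio identifies the buffer that gives more firefly signal.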